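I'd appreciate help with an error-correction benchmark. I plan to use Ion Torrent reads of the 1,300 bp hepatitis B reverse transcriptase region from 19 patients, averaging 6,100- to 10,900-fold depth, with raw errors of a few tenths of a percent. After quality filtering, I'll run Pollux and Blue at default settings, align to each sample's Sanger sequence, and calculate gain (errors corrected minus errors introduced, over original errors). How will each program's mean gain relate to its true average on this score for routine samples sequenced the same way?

Let's pin down what we are estimating. We want each program's average gain, scored against Sanger, on routine samples processed this way. Our 19 patients give us 19 measurements of that score, so a bias needs something that makes the benchmark differ from routine use.

We can walk through the steps. Extraction samples the viral population, PCR adds some substitutions and may favour certain templates, and Ion Torrent chemistry adds homopolymer indels. Quality filtering removes the worst reads, and the aligner decides how the remaining differences are counted. All of these affect gain, but they act equally on routine samples. Very deep coverage also makes recurrent errors look well supported to a k-mer corrector, but routine samples share that depth. Because we use default settings, we haven't tuned either program to flatter these particular patients.

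The Sanger reference deserves a closer look. Hepatitis B circulates as a mixture, so real minority variants count as errors, and erasing them earns credit. With raw differences of only a few tenths of a percent, they could be a substantial share. That would matter if we read gain as true error removal or as evidence that diversity is preserved. However, the routine score has the same feature, so it opens no gap between our mean and the average we want.

Could our patients be unusual? They would need to differ systematically in something like viral load, genotype or diversity, and nothing described suggests that.

So each program's mean gain should be an approximately unbiased estimate of its true routine average on this score, with no expected tendency to run high or low. Its standard error is the between-patient standard deviation divided by the square root of 19, giving a 95% interval of about 0.48 standard deviations on either side of the mean.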